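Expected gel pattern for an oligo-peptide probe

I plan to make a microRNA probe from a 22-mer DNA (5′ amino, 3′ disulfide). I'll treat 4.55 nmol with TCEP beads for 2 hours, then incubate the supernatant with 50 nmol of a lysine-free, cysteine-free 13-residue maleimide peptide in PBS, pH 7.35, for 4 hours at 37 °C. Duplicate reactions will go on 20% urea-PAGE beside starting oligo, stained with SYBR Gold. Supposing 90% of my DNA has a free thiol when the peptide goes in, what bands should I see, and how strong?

Let's follow one oligo out of the beads. It has about 4.1 nmol of fellow DNA thiols, plus a similar amount of small thiol released from the disulfide cap. The TCEP stays behind on the beads. Even if both thiols consume peptide, we have roughly 40 of our 50 nmol left. At this pH, our oligo should meet a maleimide and react within minutes, well ahead of reoxidation or maleimide hydrolysis.

It then spends nearly four warm hours beside spare maleimide. Could its 5′ amine pick up a second peptide? With a pKa around 10 to 10.5, only about one amine in a thousand is unprotonated at any moment, and even that form reacts far more slowly than a thiolate. For a strong second product we'd need higher pH or much more concentrated peptide. Assuming ordinary volumes and submillimolar peptide, we'd roughly expect a few percent at most, so nearly all the amines remain available. The thioether link should also survive the wait, and opening its succinimide ring leaves the peptide attached.

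In both reaction lanes we should see one dominant band running more slowly than the starting oligo. That is the 1:1 conjugate at the 3′ end, carrying roughly 85 to 90% of the DNA signal. A faint band of about 10 to 15% should remain at or near the starting position. Any higher bands from disulfide dimer or double addition should be traces or invisible, and free peptide won't stain appreciably with SYBR Gold.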